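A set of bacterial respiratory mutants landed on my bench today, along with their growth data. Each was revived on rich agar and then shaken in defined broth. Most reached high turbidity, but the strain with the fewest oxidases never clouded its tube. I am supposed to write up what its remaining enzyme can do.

Before blaming the enzyme, I need to check whether the previous medium is responsible, since direct transfer changes both nutrients and format. I will restreak mutant and wild type once on the same broth solidified with 1.5% agar, then inoculate liquid at equal density from both plate types. Growth only after that passage implicates culture history, subject to sequencing for suppressors. Failure by both routes suggests a true defect in this broth. The effect is known from just one mutant background, so I will let the comparison decide.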